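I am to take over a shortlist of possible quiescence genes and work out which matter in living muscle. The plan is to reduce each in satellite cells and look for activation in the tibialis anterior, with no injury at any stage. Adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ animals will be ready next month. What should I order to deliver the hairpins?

Most people would reach for lentivirus, crossing off RCAS because it prefers dividing cells. That overlooks the targeting my mice offer. Tail-vein RCAS marks enough of their TVA-expressing satellite cells to score knockdown without injury. Quiescence at infection hasn't been demonstrated, and outcomes depend on the lab, so I need my own check. I'll give tamoxifen, then control virus, to TVA-positive and TVA-negative mice, with EdU spanning dosing and several days afterward. I'll adopt RCAS only if, three weeks on, labeling is scorable, needs TVA and is predominantly EdU-negative.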